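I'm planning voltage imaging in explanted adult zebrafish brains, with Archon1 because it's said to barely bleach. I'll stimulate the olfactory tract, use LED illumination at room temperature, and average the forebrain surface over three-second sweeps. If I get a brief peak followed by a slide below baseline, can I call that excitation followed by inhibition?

**Best answer:** Your average includes much besides the sensor, and anything else that changes the light can pass for physiology. In running mice, even calcium-insensitive fluorescence seen through the skull rises and then sinks, possibly from changing blood absorption.

In an explant, I'd suspect fading autofluorescence instead, which would give you false inhibition.

Archon1's resistance to bleaching in laser-lit single cells doesn't predict wide-field tissue drift. Limited evidence from lamp-lit brain slices suggests several percent in three seconds, probably from background, but fish need checking. Record identical sweeps without stimulation, subtract them, and divide by resting fluorescence. Image unlabelled brains too. Call the slide inhibition only if it clearly exceeds the residual in a separate, corrected, unstimulated sweep.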